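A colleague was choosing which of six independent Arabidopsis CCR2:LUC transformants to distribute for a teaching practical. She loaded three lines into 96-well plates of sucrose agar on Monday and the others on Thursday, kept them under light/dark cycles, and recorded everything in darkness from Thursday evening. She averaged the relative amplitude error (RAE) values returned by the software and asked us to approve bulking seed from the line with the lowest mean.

Repeat the selection with all six lines transferred late on the same day and recorded from that dusk. Finish their entrainment on growth plates, and sow so that all are about six days old at transfer.

The Monday lines had three additional light/dark cycles in the wells. Such a stay can make rhythms fade faster in darkness and shift peaks later by roughly an hour per cycle. A good transformant could therefore be discarded because of its loading day. Reanalysis cannot settle this, since no line was loaded on both days.

Change the score as well. The software returns RAE only for seedlings it can fit, so a line with many flat traces can still win. Using the same fitting window throughout, add up each line's fitted RAEs, add 1 for every failure, and divide by the number of seedlings recorded. Prefer low values, and show the failure percentage alongside.

The size of the waiting effect is known from just one laboratory. If the practical requires preloaded plates, first try age-matched seedlings held for zero to three cycles.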